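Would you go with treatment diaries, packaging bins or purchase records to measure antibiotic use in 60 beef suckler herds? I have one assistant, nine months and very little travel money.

I'd use purchase records, obtained directly from the vet practices. They need almost no travel or farmer effort, and you can collect a full past year, whereas nine months of diaries or bins could miss calving or the pneumonia season. Their weakness is that they show what was supplied, so I'd add a small bin check.

1. Spend the first two months recruiting through a handful of practices and getting written consent covering every supplier. Try one export from each practice early, as cleaning product names and units will be much of your assistant's work.

2. In months three to five, collect 12 to 24 months of sales, with date, product, strength and quantity, including doses given by the vet. Two years smooths out small herds that buy only a few bottles.

3. Phone each farmer for 20 minutes about cattle numbers by age, leftover stock, other suppliers and reasons for treatment. Ask particularly about sheep, because shared bottles on mixed farms may be your biggest error.

4. Alongside this, run bins on 10 to 12 farms for three or four months, ideally over calving or housing. Have farmers photograph the empties, plus the medicine cupboard at the start and end. Compare the empties with purchases over those same months, adjusted for the change in stock.

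5. Keep the last two months for analysis and feedback. Report both mg/kg and daily doses with your assumed weights stated, as mass alone understates low-dose drugs such as tulathromycin.

Bins would be the better main method if farmers buy from many sources or practices won't release data, though they miss bottles the vet takes away. Diaries are better if you need to know which animals were treated and why, but entries get skipped at busy times, so use monthly photos of the existing medicine book. If just one practice refuses, ask its farmers for their itemised invoices.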